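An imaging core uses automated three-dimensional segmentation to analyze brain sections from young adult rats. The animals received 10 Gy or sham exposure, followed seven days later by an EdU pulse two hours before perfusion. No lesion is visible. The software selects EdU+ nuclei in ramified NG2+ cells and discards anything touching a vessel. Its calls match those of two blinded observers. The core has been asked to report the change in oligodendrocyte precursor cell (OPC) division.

**1. Can the selected cells be reported as OPCs?**

They cannot yet. Dividing microglia may be ramified and NG2+ without any lesion, so they pass every filter. They also become about eight times more numerous a week after this dose in young adult rats, which tends to inflate the apparent OPC response. Observers using the same criteria share the software's bias.

**2. How should the pipeline change?**

Label EdU, NG2 and Iba1 together in both groups, and acquire confocal planes about 0.5 µm apart. Require marker signal around each nucleus, because NG2+ processes often touch microglia. Classify Iba1+ cells as microglia or macrophages first, then accept the remaining nonvascular NG2+ cells as presumptive OPCs. Verify these with PDGFRα on additional sections, and report both dividing populations per cubic millimeter by region.

**3. How is the original fold change corrected?**

Measure c, the Iba1+ fraction of NG2+/EdU+ cells, in each group. Multiply the fold change by (1 − c_irradiated)/(1 − c_sham). Hypothetical fractions of 0.24 and 0.05 would turn fivefold into fourfold.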